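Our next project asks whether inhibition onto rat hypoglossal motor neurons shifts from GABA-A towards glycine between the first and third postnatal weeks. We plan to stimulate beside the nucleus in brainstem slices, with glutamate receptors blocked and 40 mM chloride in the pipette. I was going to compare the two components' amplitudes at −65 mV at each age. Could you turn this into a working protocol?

The most useful addition is to measure where each current reverses at each age. In mouse cochlear nucleus neurons filled with high chloride, the GABA-A reversal can fall 10–15 mV below the glycine reversal, and up to about 30 mV below the Nernst prediction. If your motor neurons behave similarly, GABA-A current could be tiny at −65 mV, and a change in reversal with age could pass for a receptor switch. The separation is not found consistently across labs, so pilot this in about five cells per age.

1. Use a caesium internal with 3 mM QX-314.
2. Stimulate at voltages from −107 to +13 mV, spaced by 10 mV and randomly ordered. Collect four repeats, leaving 10 seconds between stimuli. Budget about nine minutes per condition.
3. Run the series again in 2 µM strychnine for the GABA-A curve. Add 10 µM gabazine and make sure nothing remains.
4. Average the baseline-subtracted current in one fixed window, such as 4–20 ms after the stimulus. Adjust voltages for junction potential and uncompensated series resistance.
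5. Subtract the strychnine curve from control for glycine. This assumes a steady recording and linear summation.
6. Read each reversal where the curve crosses zero, and each conductance from its slope at −60 mV.
7. Record other cells for the same duration without strychnine or gabazine to measure drift.

Separation beyond drift and measurement error tells you that amplitude ratios are biased, but leaves the mechanism open. If either component is too small to resolve, treat that pilot as undecided.

Should the reversals clearly coincide at both ages, use a single voltage well away from them. If an approximate ratio will do, hold far from both, perhaps at +42 mV. Otherwise, although its advantage rests on principle and has not been measured, run the whole protocol in every cell and compare conductance ratios between ages.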